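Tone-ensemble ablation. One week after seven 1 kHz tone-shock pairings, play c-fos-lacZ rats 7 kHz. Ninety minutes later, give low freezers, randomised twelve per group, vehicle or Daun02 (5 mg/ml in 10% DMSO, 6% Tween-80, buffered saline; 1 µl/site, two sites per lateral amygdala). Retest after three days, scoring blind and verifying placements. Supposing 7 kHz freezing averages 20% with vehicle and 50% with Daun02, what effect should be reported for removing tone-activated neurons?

Daun02 inactivation was developed in the nucleus accumbens of c-fos-lacZ rats. It relies on low resting Fos expression, strong induction by the relevant experience, and enough β-galactosidase at infusion to convert the prodrug into daunorubicin. The lateral amygdala reasonably meets these requirements, since it is fairly quiet at rest and salient tones induce Fos in a sparse population. Ninety minutes suits enzyme accumulation, and a week allows expression from conditioning to subside. The labelled cells can include both principal neurons and inhibitory interneurons, so the method does not identify a cell type.

General damage from Daun02 is the main alternative explanation. To account for this result, it would have to raise freezing by about 30 percentage points. The lateral amygdala is needed to express auditory fear, however, so broad injury should reduce freezing. The prodrug also has little activity without the enzyme, and both groups receive the solvent and infusion. Nonspecific damage is therefore an unlikely cause, although Daun02 given without the tone would be needed to demonstrate tone dependence directly.

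Selecting low freezers could also produce a rebound at retest through regression towards the mean. Because randomisation follows selection, this affects both groups equally in expectation and cannot explain their difference.

The effect to report is a 30 percentage point increase in freezing to 7 kHz, from 20% with vehicle to 50% with Daun02, or 2.5 times the control level, with a confidence interval calculated from the individual rats. In animals that initially discriminated well, removing lateral amygdala neurons active during the 7 kHz session increased fear generalisation, supporting a role for those neurons in restraining fear of the new tone.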